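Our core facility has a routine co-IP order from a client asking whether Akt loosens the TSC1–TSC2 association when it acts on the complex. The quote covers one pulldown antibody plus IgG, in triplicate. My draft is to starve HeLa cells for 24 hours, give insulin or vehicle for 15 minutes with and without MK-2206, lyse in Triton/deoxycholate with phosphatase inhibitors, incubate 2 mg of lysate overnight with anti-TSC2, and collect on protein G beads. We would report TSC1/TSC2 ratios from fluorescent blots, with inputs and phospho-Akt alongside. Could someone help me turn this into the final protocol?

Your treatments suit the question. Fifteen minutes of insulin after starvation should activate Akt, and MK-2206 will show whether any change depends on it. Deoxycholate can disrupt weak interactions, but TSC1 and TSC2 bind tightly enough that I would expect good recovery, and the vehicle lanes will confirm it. With only one antibody in the quote, we should ask which bait isolates the event the client cares about. That event is Akt acting on the complex, yet anti-TSC2 gathers complexes whether or not Akt is there. Kinase contacts are generally brief, so the engaged fraction may well be tiny. Unless loosened complexes accumulate after release, even complete loss of TSC1 from that fraction could disappear within blot noise.

I would therefore pull down total Akt, avoiding a phospho-specific antibody that would recover little from starved cells. Run one trial pulldown to establish that both TSC subunits exceed the IgG background, and increase the lysate if they are faint. Then use your four conditions in triplicate, with inputs, imaging the eluates separately for Akt, TSC2 and TSC1. Use TSC2/Akt to follow how much substrate is bound, and TSC1/TSC2 to follow its composition. Selective loss of TSC1 with insulin, prevented by MK-2206, would support Akt-dependent loosening within that pool. Failure to recover TSC2 would leave the question unanswered.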